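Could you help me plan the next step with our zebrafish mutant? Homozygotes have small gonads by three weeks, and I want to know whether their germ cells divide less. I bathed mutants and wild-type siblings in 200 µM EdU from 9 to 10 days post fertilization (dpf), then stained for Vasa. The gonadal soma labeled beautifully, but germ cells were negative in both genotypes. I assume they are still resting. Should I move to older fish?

Stay at this age and change the marker. Larval germ cells can multiply without labeling after EdU immersion, so bright soma does not validate your negative. Phospho-histone H3 (pHH3) needs no uptake.

1. Fix closely staged siblings at 10 dpf in 4% paraformaldehyde overnight at 4°C. Store in methanol at −20°C for at least 16 hours.
2. Rehydrate, permeabilize with proteinase K, block, and incubate overnight at 4°C with mouse anti-pHH3 and rabbit anti-Vasa.
3. Develop pHH3 with an HRP secondary and fluorescent tyramide, titrated against a no-primary control. Add a fluorescent secondary for Vasa, plus DAPI.
4. Image whole gonads at steps of 5 µm or less. Count every germ cell with pHH3 throughout its nucleus, since scoring only metaphases and anaphases misses prophase.
5. Calculate 100 × positive germ cells / all germ cells per gonad.

Roughly half of wild-type germ cells may score positive, which is ample for comparing genotypes, though it is only a relative index. Experience with EdU differs between labs, so count germ cells every two days from 8 to 14 dpf. Rising numbers without labeling mean the assay failed.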